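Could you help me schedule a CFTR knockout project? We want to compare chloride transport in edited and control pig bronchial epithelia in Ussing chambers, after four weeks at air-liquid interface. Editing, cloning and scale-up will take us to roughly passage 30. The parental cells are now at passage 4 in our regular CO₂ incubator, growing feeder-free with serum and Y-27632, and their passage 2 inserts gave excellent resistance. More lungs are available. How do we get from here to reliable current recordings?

Your recordings require an intact sheet at passage 30, so change the expansion oxygen before you edit anything. Cells taken that far in a regular incubator look healthy and reach confluence, but almost always lift off within about two weeks at the interface. You could lose knockouts and controls alike, and adding inhibitor or reducing oxygen during differentiation would not save them. Your passage 2 results cannot reveal this risk.

1. Isolate fresh cells directly into 2% O₂, 5% CO₂ and balance nitrogen, humidified at 37 °C. Nobody knows at which passage the trouble starts, so this is safer than moving your current flasks.
2. Stay at 2% through editing, cloning and scale-up. Culture on collagen I in DMEM:F12 (3:1) with standard cFAD supplements, 10% serum and 10 µM Y-27632. Varied morphology is normal up to passages 10 to 13. Freeze cells at each milestone.
3. Load inserts with 200,000 cells/cm². Give them two to four days to become confluent, then provide differentiation medium on the basal side alone.
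4. Differentiate at ambient oxygen and continue Y-27632. Without it, cells this old tend to leave gaps that would spoil your recordings.
5. Before the main experiment, run passage-matched unedited cells from each donor, with and without inhibitor, for your full four weeks. Subtract blank ohms from sample ohms and multiply by membrane area. A sound layer can maintain over 1,000 Ω·cm², while a failing one typically reaches baseline by day 14. Check cilia and mucins with separate stains, expecting less than at passage 2.
6. Record from several edited and control clones matched for passage, oxygen history and inhibitor exposure.

This approach has support from only one laboratory, and it does not guarantee that cloned cells will transport chloride normally. Confirm a CFTR-dependent current in control clones before interpreting its absence in knockouts.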